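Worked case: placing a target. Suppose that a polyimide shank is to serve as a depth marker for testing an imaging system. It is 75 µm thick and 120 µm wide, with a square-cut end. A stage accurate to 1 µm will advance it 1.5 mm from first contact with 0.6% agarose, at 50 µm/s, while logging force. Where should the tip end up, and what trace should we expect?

Positioning error is the obvious concern, but the stage's accuracy is ample.

The weaker assumption is that a tool advances through a yielding material as far as its holder moves. When material does not part cleanly, some of the travel goes into compressing it, and the load builds as in a spring.

Here the flat end is likely to push gel ahead of itself. Expect rising force, perhaps with repeated peaks, and penetration well short of 1.5 mm of gel. An imager correctly reporting the embedded length could then be judged faulty.

Over this distance, sharp, thin polyimide tips tend to cut straight cracks with nearly level force. Flat ends can open branched cones, with slopes tens of times greater and final forces of a couple of millinewtons. Findings vary between laboratories, however, and friction also raises force, so the trace cannot establish what happened.

Film a pilot with DiI at 2 mg/mL in ethanol, allowing several seconds for cracks to stain. Measure penetration directly, and record withdrawal force to assess friction. If cones appear, try a 25 µm thick shank with a 30° point, and confirm that penetration matches travel before using it as the marker.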